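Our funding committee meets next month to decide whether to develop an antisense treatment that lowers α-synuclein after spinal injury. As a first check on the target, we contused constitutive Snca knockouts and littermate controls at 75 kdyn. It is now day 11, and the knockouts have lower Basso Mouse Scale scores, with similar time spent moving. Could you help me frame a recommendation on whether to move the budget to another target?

Most people would start by dropping the target. Yet knockouts can lag about two points despite sparing more axons, probably through weak dopaminergic drive. On day 14, score both genotypes blind before and 15 minutes after the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally) or randomized vehicle, and compare the changes. Brief improvement restricted to knockouts, without greater activity, suggests that their stepping circuits survive. Evidence for this test is sparse, and rescue does not establish benefit, so make development conditional on axon counts and an experiment with temporary suppression after injury.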